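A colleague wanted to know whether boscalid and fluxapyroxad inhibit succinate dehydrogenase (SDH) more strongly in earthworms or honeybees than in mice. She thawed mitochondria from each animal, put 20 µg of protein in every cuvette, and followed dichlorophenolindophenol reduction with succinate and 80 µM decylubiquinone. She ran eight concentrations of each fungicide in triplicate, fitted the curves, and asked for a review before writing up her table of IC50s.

The titrations need repeating without decylubiquinone. Both fungicides bind at the quinone site, so added quinone competes with them and makes them look weaker. For simple competition, IC50 = Ki × (1 + [Q]/Km). Because Km can differ between species, even her ranking could be wrong. She should measure succinate:cytochrome c reductase, which runs on the membrane's own quinone.

1. Prepare 20 mM phosphate at pH 7.5 with 0.1 mM EDTA, 10 mM succinate, 0.5 mM cyanide and 3 µM rotenone. Leave out quinone, and also antimycin, since complex III must work.

2. Load the preparations to give similar uninhibited SDH activity. IC50 depends on the activity present, which equal protein does not fix.

3. Preincubate with succinate and then fungicide, from nanomolar levels to several hundred micromolar if soluble. Keep DMSO constant.

4. Start with 50 µM oxidized cytochrome c and record the rise at 550 nm. Subtract the rate that persists in 10 mM malonate.

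5. Fit v/v0 = 1/(1 + ([I]/IC50)^h), where v0 is the vehicle rate and h is the slope.

6. Repeat every titration with 20 mM glycerol-3-phosphate replacing succinate. This bypasses SDH but uses the same endogenous quinone and complex III. A much higher IC50, usually over tenfold, assigns the effect to SDH.

7. If that route is inhibited, assay glycerol-3-phosphate dehydrogenase alone and antimycin-sensitive decylubiquinol:cytochrome c reductase. The latter is only indicative because it needs added quinol. Where complex III is inhibited near the succinate IC50, report that both complexes may contribute.

The size of the quinone bias for SDH is uncertain. She can check it by adding 80 µM decylubiquinone to partly inhibited and vehicle reactions, which should lower percent inhibition. Her new table will describe the coupled pathway under these conditions, and should not be presented as binding constants or animal toxicity.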